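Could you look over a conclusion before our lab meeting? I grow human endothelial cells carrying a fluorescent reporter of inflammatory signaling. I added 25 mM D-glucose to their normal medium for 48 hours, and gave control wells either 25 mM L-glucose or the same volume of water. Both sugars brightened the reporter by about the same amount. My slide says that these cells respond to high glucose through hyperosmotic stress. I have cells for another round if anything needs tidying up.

Your only osmotic control is itself a glucose. The L form escapes ordinary glucose metabolism, but it is an equally reactive reducing sugar and can be biologically active. Your wells could match because of osmolarity or because of something both sugars do, so change the slide to say that the cause is unresolved.

Rerun the three treatments alongside 25 mM sorbitol, which is nonreducing, over several independent passages. Estimate sorbitol minus water for the osmotic contribution, L-glucose minus sorbitol for the shared nonosmotic contribution, and D-glucose minus L-glucose for the D-specific contribution. This division assumes additive effects. Give each a confidence interval, and also compare D-glucose directly with sorbitol.

If sorbitol brightens the cells just as much, your original conclusion is supported. If it stays near baseline and both sugars clearly exceed it, favor a glucose effect independent of metabolism. That would not prove glycation.

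I cannot predict whether L-glucose acts on this particular reporter, which is why you need the comparison. Should sorbitol be ambiguous, add a chemically unrelated osmolyte at matched osmolarity.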